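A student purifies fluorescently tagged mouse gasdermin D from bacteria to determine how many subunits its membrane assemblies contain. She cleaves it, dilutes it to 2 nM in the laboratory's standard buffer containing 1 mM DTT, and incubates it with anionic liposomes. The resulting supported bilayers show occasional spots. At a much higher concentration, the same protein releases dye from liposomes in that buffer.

Question 1. Does the dye release validate her imaging conditions?

No. Concentrated protein can cause leakage in buffers that suppress membrane association at 2 nM. DTT, TCEP and 2-mercaptoethanol can each have this effect at 1 mM. Because uninserted molecules are washed away, brightness alone misses the failure.

Question 2. What should she do next?

She should omit reductant and account for what the gasdermin and caspase stocks contribute (stock concentration divided by dilution factor), exchanging buffers as required. After an hour with liposomes, she should form bilayers and count spots per area beside uncleaved and 1 mM DTT controls. This checks locally an effect on which laboratories disagree. Gaussian fitting at whole multiples of monomer brightness, corrected for nonfluorescent tags, comes afterward.

Question 3. Must bacterially made protein have free cysteines that need protection?

No. It may already be S-acylated, chiefly at Cys192. She can cap free thiols with N-ethylmaleimide, open thioesters with hydroxylamine, then capture and immunoblot. A signal that requires hydroxylamine and weakens in C192A supports acylation there.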